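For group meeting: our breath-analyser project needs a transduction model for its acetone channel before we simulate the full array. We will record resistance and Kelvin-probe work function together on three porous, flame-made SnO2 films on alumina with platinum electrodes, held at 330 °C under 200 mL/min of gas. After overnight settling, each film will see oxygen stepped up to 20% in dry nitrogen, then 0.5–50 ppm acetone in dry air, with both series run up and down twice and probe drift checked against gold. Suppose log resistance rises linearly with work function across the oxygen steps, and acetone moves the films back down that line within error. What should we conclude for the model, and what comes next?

A shared line would suggest that oxygen and acetone control resistance through the same electronic variable, with acetone adding no detectable surface dipole. At 330 °C, kT is about 52 meV, so simple barrier control predicts a decade of resistance per 120 meV. Even that slope would not prove intergrain barriers, because very small flame-made grains can run out of electrons and deplete throughout, giving much the same relation. For the array simulation, though, the measured slope serves either way.

Could the agreement be accidental? Gold checks, repeated sweeps in both directions and three films make drift an unlikely explanation. Acetone could burn away in the upper film, leaving the Kelvin probe looking at a more reduced surface than the electrodes sample, but a strong gradient should pull the acetone points off the oxygen line. Nor should gaseous oxygen run short, since burning 50 ppm acetone takes only 200 ppm of the roughly 200,000 available.

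Reactive oxygen on the surface is much scarcer, and in dry air acetone has it almost to itself. Breath brings around 1 ppm acetone with tens of thousands of times as much water, which draws on the same oxygen to form hydroxyls. That will probably shift the baseline and reduce sensitivity, while hydroxyl dipoles may change work function without a matching change in resistance. We can be fairly confident that water matters, but the dry data cannot tell us how much. Even if the line survives, each ppm of acetone may move us a much shorter distance along it.

We should adopt the fitted line as our dry-air transduction law, then repeat the acetone series on the same films at about 1%, 3% and 6% water by volume, using heated lines and keeping oxygen fixed. The array simulation should take its baseline and its 0.5–5 ppm sensitivity from those humid runs.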